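When ordinary cases are plentiful, misreading a few can produce more exceptions than nature does. Malaria researchers, for instance, often call a gene essential if they cannot disrupt it. But disruption sometimes fails for technical reasons, and in a family of mostly dispensable genes, those failures can outnumber the true requirements.

Or take plant genotyping. A program that too readily reports two different alleles at a position, probably because it ignores base qualities, invents variants at sites that never vary, even under a strict cutoff. In both fields, nobody knows what a call is worth until they ask how often ordinary material earns one.

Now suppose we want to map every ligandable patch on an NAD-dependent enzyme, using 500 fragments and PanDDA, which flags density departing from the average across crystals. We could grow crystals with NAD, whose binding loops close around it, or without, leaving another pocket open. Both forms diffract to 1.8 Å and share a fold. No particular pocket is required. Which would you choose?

Notice that we again define success as being unusual, so every unrelated irregularity gets a chance to score. The empty protein's loops can settle differently in each crystal. Like a failed disruption or a miscalled genotype, each odd arrangement joins the list of discoveries. We would overcount binding sites and lose real ones in the clutter.

Here, though, the variation is physical, and we can stop it. Choose the NAD crystals, even when hits anywhere are welcome, because good resolution won't keep loose loops from swamping PanDDA. Add saturating cofactor, about 5 mM, before setting drops, and confirm that NAD density and loop order survive a mock soak.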